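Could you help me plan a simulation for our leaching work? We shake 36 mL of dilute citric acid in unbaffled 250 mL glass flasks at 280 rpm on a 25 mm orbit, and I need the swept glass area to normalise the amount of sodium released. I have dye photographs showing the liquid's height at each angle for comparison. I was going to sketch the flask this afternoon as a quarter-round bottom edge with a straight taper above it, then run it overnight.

That sketch risks understating your swept area. Its slight corner below the taper can lower the computed crest and tail by a centimetre or more, far beyond the wall offset, and add an artificial shoulder.

First, measure the greatest inner radius R, bottom-edge radius r and taper α from vertical. Then draw the rounding over 90° + α, so that it blends into the taper at height r(1 + sin α) and radius R − r(1 − cos α). Keep standard wetting values, which matter little. Finally, check crest and tail against your photographs, as the effect's size is unconfirmed for your conditions.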